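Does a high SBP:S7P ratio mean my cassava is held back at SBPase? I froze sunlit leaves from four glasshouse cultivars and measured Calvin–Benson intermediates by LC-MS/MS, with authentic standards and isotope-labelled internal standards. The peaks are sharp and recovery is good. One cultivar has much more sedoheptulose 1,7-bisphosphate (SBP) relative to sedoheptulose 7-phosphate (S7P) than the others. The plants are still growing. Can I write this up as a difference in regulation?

Not yet. In cassava, about half the measured SBP can stay unlabelled in ¹³CO₂, which roughly doubles the apparent ratio. That portion may be an inactive pool or another compound with the same retention, mass and fragments. Your standards would reveal neither.

Feed each cultivar humidified air with ¹³CO₂ at ambient concentration, under growth light and temperature. Freeze-clamp leaves without shading at times from ten seconds to sixty minutes, and take unlabelled controls. Measure all isotopologues of SBP, S7P and neighbouring intermediates, correcting for natural abundance.

If SBP labels like the rest, keep your totals. If it levels off far below S7P, estimate each active fraction as f ≈ 1 − m₀, where m₀ is the wholly unlabelled fraction at the plateau. Report (SBP × f_SBP)/(S7P × f_S7P) beside the raw ratio. This assumes that the active pool turns over completely and the remainder takes no label.

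Whether cultivars share the same bias is untested, so measure all four. A difference that survives suggests a shifted enzyme balance, although it cannot establish that SBPase limits assimilation.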